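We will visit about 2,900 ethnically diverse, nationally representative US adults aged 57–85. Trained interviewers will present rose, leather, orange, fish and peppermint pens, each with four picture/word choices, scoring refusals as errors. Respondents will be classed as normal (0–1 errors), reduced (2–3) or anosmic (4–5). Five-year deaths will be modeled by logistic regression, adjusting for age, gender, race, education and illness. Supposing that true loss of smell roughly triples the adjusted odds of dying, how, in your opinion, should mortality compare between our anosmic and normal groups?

A five-item test is coarse, so the main question is whether it separates the two extreme groups well enough. In a diverse sample, an odor such as leather or peppermint could be unfamiliar to some people, and I would want to know whether that could fill the anosmic group with good smellers whose mortality differs for social reasons.

The scoring makes that very unlikely. One unfamiliar odor adds at most one error. It could move someone from normal to reduced, but a person classed as anosmic must still have missed at least three other odors. The few pushed from three errors to four already smell poorly. Adjustment for race and education further limits any mortality difference that familiarity could bring into this comparison.

The extremes also separate well in the other direction. Someone with no smell who guesses among four choices will make four or five errors about 63% of the time and score as normal less than 2% of the time. Lucky guessers mostly enter the reduced group, leaving the reference group almost untouched.

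Under your supposition, the anosmic group should have clearly higher five-year mortality, with adjusted odds of death roughly three times those of the normal group, perhaps slightly less because of imperfect classification.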